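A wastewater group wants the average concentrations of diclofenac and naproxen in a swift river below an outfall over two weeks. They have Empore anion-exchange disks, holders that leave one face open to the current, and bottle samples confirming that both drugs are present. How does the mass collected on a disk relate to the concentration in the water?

A disk clears water of concentration C at a sampling rate Rs and releases analyte in proportion to its load M:

dM/dt = Rs × C − kM.

For steady C, integration gives M(t) = M∞(1 − exp(−kt)), where M∞ = Rs × C/k. Before the half-time, ln(2)/k, uptake is roughly linear, so C ≈ M/(Rs × t). Later, this increasingly underestimates C.

Every step assumes an unchanging disk. In fast river water, bare disks can start losing structural integrity after about seven days, leaving them difficult to handle or extract at all. No equation corrects that. Keep them for screening lasting one to four days, and cover them with a 0.2 µm polyethersulfone membrane for longer work.

Expose covered disks to measured concentrations, retrieve them serially and fit k for each drug. Regress mass on time up to the half-time, then divide the slope by mean C to obtain Rs. Even covered half-times can be just six days, so the fortnight may require consecutive deployments.

These timings rest on limited herbicide evidence. Check durability with spare disks in your river.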